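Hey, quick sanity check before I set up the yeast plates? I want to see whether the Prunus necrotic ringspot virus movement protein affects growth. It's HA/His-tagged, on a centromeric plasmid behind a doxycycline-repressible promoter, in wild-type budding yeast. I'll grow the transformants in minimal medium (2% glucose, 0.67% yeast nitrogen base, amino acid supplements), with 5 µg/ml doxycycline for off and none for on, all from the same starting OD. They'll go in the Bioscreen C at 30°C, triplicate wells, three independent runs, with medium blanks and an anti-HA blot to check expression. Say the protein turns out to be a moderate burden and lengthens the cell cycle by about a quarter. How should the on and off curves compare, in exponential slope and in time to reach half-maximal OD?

If I imagine these curves misleading me despite clean blanks and a good blot, my first suspect is the timing of expression. A late blot could show plenty of protein even though doxycycline carried over from a repressed starter kept it off for the first few doublings. That would shrink the apparent burden. But it requires a doxycycline starter diluted straight into the plate, and growing the on culture without drug, as described, avoids it. If the starter does contain doxycycline, I'd wash it and allow several drug-free generations first.

Next I wonder about the drug itself, since only the off wells get it and the blot can't reveal an effect on growth. To erase the difference, it would have to lengthen the cycle by about a quarter too. At 5 µg/ml, with yeast fermenting 2% glucose, I expect very little effect, so I can set that aside.

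That leaves the arithmetic. Growth rate is inversely proportional to doubling time, so a cycle 1.25 times as long gives 0.8 times the rate. If I take a rough off doubling time of two hours, on becomes two and a half, and five doublings take 12.5 hours instead of 10.

So I expect the on curve to have an exponential slope about 20% lower, measured on log-transformed, blank-subtracted OD at low density. With similar plateaus, it should reach half-maximal OD later by about a quarter of the growth time after any lag, roughly two to three hours in that example. I'd go ahead with the plates.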